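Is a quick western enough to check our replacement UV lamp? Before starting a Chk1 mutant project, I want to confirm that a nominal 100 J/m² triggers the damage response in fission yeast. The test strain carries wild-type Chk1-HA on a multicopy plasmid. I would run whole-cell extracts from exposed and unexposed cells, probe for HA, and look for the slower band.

Yes. The time to distrust this blot is when a Chk1 mutant fails to shift, because a multicopy mutant can be phosphorylated without showing it in total extract. That calls for immunoprecipitation and a phospho-S345 blot. Your test strain carries wild type, whose strong UV response gives a visible shift even from a multicopy plasmid, so the extra extract and antibody would be wasted. Run your two samples side by side, and take a clear UV-induced upper band as confirmation that the lamp triggers the response.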